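A recovery step distorts a sample whenever some members are easier to recover than others. In bead cleanup of single-stranded DNA, at around 40% isopropanol, most strands shorter than 40 nucleotides remain in the discarded liquid. The product therefore overstates the mixture's average length. More generally, a property cannot be judged from recovered material alone if it also governs recovery.

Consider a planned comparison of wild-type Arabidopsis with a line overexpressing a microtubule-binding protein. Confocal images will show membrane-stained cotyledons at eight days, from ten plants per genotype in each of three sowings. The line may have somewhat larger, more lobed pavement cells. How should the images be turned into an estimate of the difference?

Extracting outlines is itself a recovery step, and any shape preference will carry into the estimate. Automated segmentation corresponds to the beads, and undetected cells to the liquid. The preference must be learned separately, however. The beads lose short strands, whereas PaCeQuant probably loses large, highly lobed cells. Used alone, it could make the overexpressor appear normal, and no constant correction would repair the result.

Pair any automated run with an independently chosen sample. Working blind in ImageJ, outline every complete, in-focus cell touching a diagonal across each field. About eight cells per plant gives 80 per genotype per sowing. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

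Because a diagonal itself favours large cells, compare detected and missed cells within this sample. Use the semi-manual values if detection varies with shape or the two estimates conflict. Call lobing unchanged only when the independent sample's confidence interval, calculated across plants, excludes a meaningful difference.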